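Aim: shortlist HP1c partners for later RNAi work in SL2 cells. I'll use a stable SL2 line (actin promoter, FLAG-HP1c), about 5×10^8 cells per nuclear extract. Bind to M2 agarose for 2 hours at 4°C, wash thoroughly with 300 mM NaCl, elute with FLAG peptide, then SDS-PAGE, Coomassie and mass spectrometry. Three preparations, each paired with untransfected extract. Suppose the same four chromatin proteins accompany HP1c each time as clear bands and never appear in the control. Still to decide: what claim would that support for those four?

The obvious reading is that all four associate specifically and stably with HP1c in SL2 nuclear extract. They survive 300 mM salt, come off with FLAG peptide and reach Coomassie levels three times over, while their absence from the paired controls argues against binding to the resin or antibody.

Could tagged HP1c driven by an actin promoter form associations that the native protein would not make in the fly? Excess bait can favour weak interactions, but it mostly yields free bait and chaperones, and it is a poor explanation for the same four chromatin proteins staying bound in quantity through stringent washes. What happens in the animal would matter for a claim about fly tissues, but this shortlist is for RNAi in the same cell line, where their relevance to endogenous HP1c is the next thing to be tested.

The straightforward reading holds. The four are reproducible, specific HP1c-associated proteins in SL2 cells, bound directly or through a complex, and all four go on the RNAi list.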